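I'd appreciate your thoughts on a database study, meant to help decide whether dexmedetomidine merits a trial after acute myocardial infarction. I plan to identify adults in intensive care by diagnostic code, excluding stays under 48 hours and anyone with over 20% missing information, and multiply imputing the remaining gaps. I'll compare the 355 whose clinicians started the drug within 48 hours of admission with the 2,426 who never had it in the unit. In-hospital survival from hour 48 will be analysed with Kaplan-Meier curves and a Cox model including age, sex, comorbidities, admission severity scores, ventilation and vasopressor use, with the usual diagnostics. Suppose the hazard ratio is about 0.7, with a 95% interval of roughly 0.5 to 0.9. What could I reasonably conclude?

A Cox model compares death rates among patients still at risk, holding the included covariates constant. Because you define treatment by hour 48 and start both groups' clocks then, treated patients get no credit for the time they had to survive to receive the drug.

Clinicians chose who was treated, so could recipients simply have been younger or less ill? That could separate the unadjusted Kaplan-Meier curves, but age, comorbidities, severity, ventilation and vasopressor use are already in your model. For those recorded differences to produce the 0.7, their effects would have to be badly modelled, which your diagnostics should reveal.

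You could reasonably conclude that, among eligible infarction patients still in intensive care at 48 hours, early dexmedetomidine was associated with about a 30% lower adjusted hazard of in-hospital death, with the data compatible with a reduction of roughly 10% to 50%. As with any observational comparison, this is an association, since adjustment cannot cover unrecorded reasons for choosing a sedative. Settling causation is the job of the trial you are considering.

The result would support taking the drug forward to a randomised trial in similar patients who need sedation. I would report the adjusted ratio as the main finding, present the curves as descriptive, and size the trial for the smallest worthwhile benefit, since your interval includes effects much more modest than 0.7.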